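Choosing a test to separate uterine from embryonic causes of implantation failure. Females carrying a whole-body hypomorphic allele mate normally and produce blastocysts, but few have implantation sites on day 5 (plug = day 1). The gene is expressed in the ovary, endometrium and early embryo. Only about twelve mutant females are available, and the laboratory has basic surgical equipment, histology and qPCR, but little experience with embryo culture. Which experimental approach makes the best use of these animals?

I would use artificial decidualization in ovariectomized, hormone-primed females. It tests the uterus with no embryo present and with ovarian hormones replaced, and it needs only simple surgery. Reciprocal embryo transfer is more direct, but a beginner's failures could consume all twelve animals and look just like the phenotype.

Use eight mutants and eight littermate controls, after practising on wild types until they respond reliably. Two weeks after ovariectomy, give 100 ng estradiol subcutaneously daily for three days, rest for two, then give 1 mg progesterone plus 6.7 ng estradiol daily. About six hours after the third combined dose, inject 20 µl sesame oil into one horn, leaving the other untouched. Avoid scratching the lining, because trauma can bypass the epithelial signalling that you want to test. Continue the hormones and collect four to five days later. Compare the weight ratios of injected to untouched horns, and confirm with histology and qPCR for Bmp2, Wnt4 and Prl8a2.

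Mate the remaining four to wild-type males, so that every embryo has a normal allele, and collect on the morning of day 4. Save serum for progesterone and ovaries for counting corpora lutea. Flush one horn to count blastocysts, and divide the other between Ki67 staining and qPCR for Lif, Ihh and Ltf. Persistent epithelial proliferation suggests poor receptivity.

A weak decidual response shows a uterine defect, although an embryonic one could coexist. A normal response with low progesterone points to the ovary, which you can test by giving 2 mg progesterone daily from day 3. If both are normal, the embryo or attachment itself remains suspect. That is when to ask a transgenic core to transfer blastocysts in both directions, which needs no extended culture, so hold those four females until the oil results are in.

Meanwhile, genotype the offspring of heterozygous intercrosses. Finding the expected 25% homozygotes argues against an intrinsic embryonic defect and costs no mutant females.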